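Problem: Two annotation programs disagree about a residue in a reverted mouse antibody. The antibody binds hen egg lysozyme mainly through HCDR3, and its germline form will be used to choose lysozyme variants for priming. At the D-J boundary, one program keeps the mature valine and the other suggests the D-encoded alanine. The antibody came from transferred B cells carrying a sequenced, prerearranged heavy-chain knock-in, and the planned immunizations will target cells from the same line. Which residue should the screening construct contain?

Align the antibody to the knock-in allele and use the residue found there.

A disputed junction residue needs more work when the construct must represent B cells that make their own rearrangements. Trimming and nucleotide addition then differ from cell to cell, so one ancestor may be atypical, and the residue is best chosen by its frequency among matching junctions in unexposed repertoires. Here, the target cells all inherit the same finished heavy-chain junction. The antibody's ancestor and the cells to be primed share that sequence, so ordinary reversion gives the right answer.

1. Retrieve the nucleotide sequence of the inserted heavy-chain variable region, and confirm that the record belongs to the line in use.
2. Align the mature heavy chain directly to it. Standard annotation programs compare against separate V, D and J genes and must guess at the boundaries, which explains how they can disagree.
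3. Confirm that the antibody derives from the insert by checking the overall match, the HCDR3 length and the junction nucleotides.
4. Read the insert's codon at the disputed position, and put its amino acid in the construct, whichever program it supports.
5. Revert the other heavy-chain substitutions to the insert's sequence as well. Keep the insert's own untemplated junction bases, because the naive cells carry them.
6. Revert the light chain by the usual alignment, using its knock-in sequence if the line has one and its assigned V and J genes otherwise.
7. Verify the expression plasmids by sequencing, purify the antibody, and measure binding to the lysozyme variants. Include the mature antibody as a positive control and an unrelated antibody as a negative control.

Rank the variants from these measurements and proceed with the immunizations. State in the report that the ranking applies to this knock-in line.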